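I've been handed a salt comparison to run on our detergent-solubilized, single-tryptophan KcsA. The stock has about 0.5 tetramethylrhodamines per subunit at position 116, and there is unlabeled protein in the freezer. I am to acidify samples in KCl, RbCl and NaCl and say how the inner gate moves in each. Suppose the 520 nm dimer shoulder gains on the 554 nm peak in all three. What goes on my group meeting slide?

A quick slide saying "acid tightens the gate" would call opening closing. In this construct, stacking increases in all three salts while the labeled sites separate. My ratio therefore only flags a changed state.

I need a second batch at about 0.05 dyes per subunit. For each salt and pH, I'll subtract the heavy batch's fluorescence anisotropy from the sparse batch's. That gap reflects homo-FRET between neighboring dyes and narrows as they part. I'll also confirm unchanged lifetimes, because faster decay raises anisotropy too. The arrows on my slide will follow the gap.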